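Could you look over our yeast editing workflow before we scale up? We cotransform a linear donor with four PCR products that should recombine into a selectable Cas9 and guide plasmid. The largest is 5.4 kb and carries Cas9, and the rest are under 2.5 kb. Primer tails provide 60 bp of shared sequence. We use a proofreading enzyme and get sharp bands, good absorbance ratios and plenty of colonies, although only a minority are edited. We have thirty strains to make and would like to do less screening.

Plates like yours can arise because a colony needs only a marker and an origin to grow. Yeast can circularize these without the Cas9 piece, probably by end joining, and the resulting cells survive selection unedited. That outcome becomes more common when a long amplicon lacks its terminal overlaps. Your quality checks would miss this, since losing 60 bp changes your largest fragment by only about 1%.

I would proceed in this order.

1. Test the ends of all four products. Use primers about 20 nucleotides long that match the extreme tips of the overlaps, with purified, diluted fragment as template. Keep the original long primers out of this reaction, as they would restore absent tails.
2. Include a reaction without template and, if you have one, a correctly assembled plasmid. A fragment that fails while the plasmid works is suspect. Failure of both means the test needs troubleshooting. Success shows that at least some copies are intact.
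3. Change polymerase for any suspect fragment. PrimeSTAR GXL is a sensible start. Return to the original template, then repeat the test on the new product. Do this before lengthening primers or dividing the cassette, even if the new enzyme is less accurate, because missing overlaps can cost you more clones than point mutations.
4. Transform about 50 fmol of each verified plasmid fragment with 500–1000 ng of each donor.
5. Score edited colonies as a fraction of all those tested. In the unedited ones, amplify across every plasmid junction. Recurring failure on both sides of one fragment tells you which to remake.
6. Sequence any plasmid you plan to use again.

Some unedited background will remain, and it will vary with the locus. The case for incomplete ends rests on limited PCR evidence, with no established mechanism, so compare old and new preparations on one strain before making all thirty.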